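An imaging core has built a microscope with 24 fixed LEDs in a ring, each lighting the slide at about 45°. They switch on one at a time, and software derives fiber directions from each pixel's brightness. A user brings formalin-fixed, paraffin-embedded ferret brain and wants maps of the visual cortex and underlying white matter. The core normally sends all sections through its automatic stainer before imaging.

**1. Where in the workflow should imaging happen, and why?**

It belongs before the stainer, while the sections still contain paraffin. The ring measures directional scattering just as a rotating lamp does, and wax probably raises the refractive index contrast around fibers. The stainer's xylene step leaves white matter readable but reduces cortical orientations to noise. Staining recovers only a portion, whichever dye is chosen.

**2. How is the map made?**

Dry 5 µm sections below the wax's melting point, clean the bare glass, and apply no solvents. Waxed tissue is much brighter, so set a fresh exposure and use it for every LED. Divide each image by that LED's blurred, normalized diffuser image. Peaks about 180° apart then give the orientation as (φ₁ + φ₂)/2, modulo 180°.

**3. What must be checked before staining?**

The cortex itself should show distinct peak pairs and locally consistent directions that reappear in the next section. Clean white matter cannot vouch for it, and the advantage of wax rests on sparse, largely qualitative evidence.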